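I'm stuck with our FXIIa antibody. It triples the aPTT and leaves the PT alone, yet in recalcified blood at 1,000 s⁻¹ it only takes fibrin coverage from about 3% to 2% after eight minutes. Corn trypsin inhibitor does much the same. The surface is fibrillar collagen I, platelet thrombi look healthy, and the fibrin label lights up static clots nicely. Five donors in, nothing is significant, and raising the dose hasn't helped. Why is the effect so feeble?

Most likely your assay makes too little fibrin to show inhibition. Collagen alone is a weak coagulation trigger at 1,000 s⁻¹, and 3% coverage may be largely background. The aPTT shows that the antibody works, and corn trypsin inhibitor behaving similarly points to the assay.

I'd check these in order:

1. The trigger is too weak. Overlay the collagen with about 500 pM tissue factor, then block, titrating so that fibrin forms mainly between four and eight minutes. At this shear, fibrin on immobilised tissue factor can remain partly FXIIa dependent, giving you more to inhibit. This varies between labs, so confirm it with corn trypsin inhibitor (40 µg/mL at collection). Otherwise, add kaolin to the collagen or try 100 to 300 s⁻¹ for 15 to 20 minutes, recording fibrin onset.
2. The remaining signal isn't fibrin. Labelled fibrinogen also binds platelets, so run a hirudin control to define the floor, and count only fibres or use a fibrin-specific antibody.
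3. Recalcification is inadequate. Healthy platelet thrombi don't prove there is enough calcium for coagulation. For standard citrated blood, aim for roughly 6 to 7.5 mM added calcium and 3 mM magnesium, well mixed.

For the quickest test, run one donor on collagen and collagen/tissue factor at your present shear with vehicle, antibody, corn trypsin inhibitor or hirudin, comparing absolute drops in coverage. Abundant, antibody-sensitive fibrin confirms a weak trigger. If hirudin also leaves 2%, your antibody was already at the floor. If even tissue factor gives no fibrin, check calcium and mixing.

Hold off on more donors until vehicle coverage reaches roughly 20%. If no surface works, kaolin-triggered thrombin generation is a good fallback.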